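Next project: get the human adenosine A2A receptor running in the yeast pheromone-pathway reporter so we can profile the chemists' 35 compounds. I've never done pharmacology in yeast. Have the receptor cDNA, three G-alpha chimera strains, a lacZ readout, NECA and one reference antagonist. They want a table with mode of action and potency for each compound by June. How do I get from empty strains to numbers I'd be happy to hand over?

Get a reproducible NECA curve in one strain, validate it with your antagonist, then test every compound both alone and against NECA. Allow about ten weeks.

1. Clone A2A into a yeast vector with a strong constitutive promoter such as GPD, verify it, and transform all three strains alongside empty vector. Check that they lack STE2, SST2 and FAR1, which removes the native receptor, improves sensitivity and prevents growth arrest.

2. Test four to six colonies each with and without 10 µM NECA. Choose by signal window, since the Gs chimera won't necessarily win, and freeze stocks. If the background is high, add adenosine deaminase to remove adenosine, then try lower receptor expression. If nothing responds, check expression with a tagged receptor and try 25 °C or an alpha-factor leader.

3. Start with 100 µL cultures at OD600 0.1 to 0.2 in selective medium buffered to pH 6.8, at 30 °C with DMSO fixed at 1% or less. Compare six hours with overnight, and develop with CPRG or FDG within the linear range.

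4. Run NECA from 0.1 nM to 100 µM, alone and with three or four antagonist concentrations. Aim for pEC50 within 0.3 log units across days and a Schild slope near one.

5. Test the compounds in half-log steps down from 30 µM, alone and against EC80 NECA, adding them 15 to 30 minutes beforehand. Use duplicates on three days, with a NECA curve on every plate.

6. Check agonists against empty-vector cells, and inhibitors against growth and receptor-independent lacZ expression. Follow real antagonists with Schild analysis, where parallel shifts with an unchanged maximum support competition.

Report pEC50 and maximum response relative to NECA for agonists, and pKB for competitive antagonists, each with confidence intervals and replicate numbers. Inverse agonism is only measurable with enough basal signal, and negatives should read "inactive up to 30 µM."

Yeast potencies can differ from mammalian ones, so confirm key compounds in a cAMP assay. Outsourcing that assay is also your fallback if NECA isn't working by week five.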